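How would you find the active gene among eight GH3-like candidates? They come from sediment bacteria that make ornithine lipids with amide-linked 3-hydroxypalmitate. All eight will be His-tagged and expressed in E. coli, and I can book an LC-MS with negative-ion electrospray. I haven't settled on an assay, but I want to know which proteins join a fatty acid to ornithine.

Best answer: You are about to judge enzymes whose substrate needs you can only guess. In that position, any assay will miss an active protein if it fails to deliver something usable, whether because the host withholds it or because you guessed badly.

Both traps are open here. Simply analysing the expression cultures can show nothing from an active GH3-like enzyme, plausibly because the cells hold little free fatty acid, though the cause is unconfirmed. And buying only 3-hydroxypalmitate could leave you with a signal too faint to trust. That weak response is a quirk of one enzyme and couldn't be predicted from the lipid, but it would be an expensive way to lose your hit.

Screen crude lysates, with palmitate and the hydroxy acid tested separately for every candidate and an empty vector. Disperse each acid by drying it with Triton X-100 and sonicating in Tris for 20 minutes. Let extract make up half of a 200 µL reaction at pH 8, with 5–10 mM ATP, 10 mM MgCl₂ and ornithine (1 mM is an untested starting point). After 30–60 minutes at 30°C, extract and pool several reactions. In the palmitate samples, look for [M−H]⁻ 369.312, and accept it if it is absent from the control and drops sharply without ATP, magnesium or fatty acid.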